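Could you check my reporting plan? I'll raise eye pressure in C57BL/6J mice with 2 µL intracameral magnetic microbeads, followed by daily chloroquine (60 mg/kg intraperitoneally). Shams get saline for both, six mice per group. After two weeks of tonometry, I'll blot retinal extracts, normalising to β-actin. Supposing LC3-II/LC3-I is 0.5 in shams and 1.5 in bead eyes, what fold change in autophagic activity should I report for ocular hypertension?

Chloroquine impairs lysosomal degradation, so LC3-II accumulates even when autophagosomes are forming at their usual rate. Your bead mice get chloroquine and your shams don't, which means the drug alone could account for the higher ratio. Pressure might have raised autophagy, lowered it or done nothing.

So you can't report a fold change in activity for ocular hypertension. You can only say that LC3-II/LC3-I was threefold higher with beads plus chloroquine. I'd run sham and bead groups each with and without chloroquine, then compare the drug-induced rise in LC3-II/β-actin between them, with p62 alongside. That comparison estimates the effect of pressure on flux.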